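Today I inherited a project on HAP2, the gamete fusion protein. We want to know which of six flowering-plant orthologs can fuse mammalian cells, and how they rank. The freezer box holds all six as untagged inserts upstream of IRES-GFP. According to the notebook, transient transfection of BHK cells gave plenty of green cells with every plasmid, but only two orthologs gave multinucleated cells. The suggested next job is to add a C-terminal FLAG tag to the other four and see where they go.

I cannot call those four inactive yet. A downstream IRES-GFP can make a weak but working fusogen score as negative. It might lower upstream expression below what fusion requires, which separately translated GFP would not reveal. The cause is unknown and the evidence is only qualitative, so I must check whether it happens with HAP2. Adding FLAG now would keep the cassette and introduce a second possible source of failure.

First, and most important, I will put all six into one backbone, untagged and alone on their transcripts. Both the calls and the ranking will come from these plasmids. The two positives have already shown that they can fuse cells, but I need them in this format to rank them.

Second, I will follow transfection with a GFP plasmid in parallel wells. If I ever co-transfect it, I must confirm that weak positives still fuse. I will identify syncytia by staining nuclei and F-actin.

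Third, I will add highly transfectable 293T cells, and run empty vector and a known fusogen in both lines. A negative means nothing in a line where that fusogen fails.

Fourth, I will record syncytium frequency and size. For each active construct, I will sample at least 30 syncytia across four wells, measure each twice, and take diameter as (d1 + d2)/2. I will compare constructs by Kruskal-Wallis followed by Dunn's test.

Fifth, I can use IRES versions to assess transcript presence, and tagged versions to assess protein expression and location. Before trusting either, I will compare it with its own unmodified counterpart at 18 and 48 hours. A strong ortholog that tolerates FLAG cannot vouch for a weak one.

Finally, if formats reproducibly disagree, I will report that ortholog as fusogenic with construct-dependent detection. If every format fails, I will report no detectable fusion under these conditions, then examine expression and surface delivery.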